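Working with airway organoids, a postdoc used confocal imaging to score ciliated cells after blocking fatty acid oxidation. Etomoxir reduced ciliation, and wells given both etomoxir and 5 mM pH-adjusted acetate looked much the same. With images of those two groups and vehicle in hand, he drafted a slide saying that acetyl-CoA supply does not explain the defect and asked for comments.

That slide could discard a correct hypothesis. Acetate, like citrate, can prevent airway differentiation by itself at 5 mM, possibly because acetyl-CoA feeds back on fatty acid oxidation. The organoids might then look equally poor whether or not their acetyl-CoA had been restored. Evidence for this suppression is narrow, so he must check it in organoids.

His next plate should include acetate alone beside the original groups, with equal pH and sodium, across three independent cultures. If acetate alone looks as bad as etomoxir, there was no room for rescue. He should lower the dose until ciliation is spared, if that is possible, and repeat. Metabolite measurements come afterward.

He also needs wells with oxidation intact and either SLC25A1 or ATP citrate lyase inhibited throughout differentiation. Fewer ciliated cells in healthy organoids would fit a cytosolic acetyl-CoA shortage. Such blockade can reduce ciliation, but not in every lab's hands. Normal ciliation counts against that shortage only once he has confirmed depletion, for instance by staining acetylated histones, and tried knockdown or BMS-303141.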